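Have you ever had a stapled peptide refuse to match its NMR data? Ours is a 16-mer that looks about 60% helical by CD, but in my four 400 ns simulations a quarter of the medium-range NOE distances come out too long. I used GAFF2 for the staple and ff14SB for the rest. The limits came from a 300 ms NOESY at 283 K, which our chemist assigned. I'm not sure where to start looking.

Start with how you calculate the distances. A partly helical peptide needs r^-6 averaging over all frames, pooled from all four runs, because folded conformers dominate the NOE. Taking a plain mean or scoring runs separately overstates violations. If violations survive that, map them along the peptide:

- Widespread violations with helicity well below 60% suggest sampling or force field problems. Check that you simulated at 283 K, extend runs that disagree, then try ff19SB with OPC.
- Clusters near the staple point to its parameters. Check stereochemistry, double bond geometry and charges, and that the stapled residues retain protein backbone atom types.
- Large violations sharing one residue may mean a misassignment. Have those peaks rechecked before changing parameters.
- Scattered violations despite good helicity suggest overly tight limits. Ask your chemist about overlap, pseudoatom corrections and spin diffusion, which a 100 to 150 ms NOESY would test.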